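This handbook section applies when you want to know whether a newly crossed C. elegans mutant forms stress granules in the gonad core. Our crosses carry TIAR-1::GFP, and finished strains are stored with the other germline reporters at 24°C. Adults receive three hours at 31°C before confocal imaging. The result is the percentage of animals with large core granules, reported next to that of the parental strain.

1. Rear both strains at 20°C from hatching. Animals taken from the 24°C stocks rarely produce large core granules, which would conceal a mutant's defect.
2. Confirm that the marker is visible at 20°C, and use a knock-in if necessary, because transgenes may silence.
3. Require large core granules in about 85% or more of heated parental animals. Oocyte granules and heat-shock reporters are inadequate controls because they also respond in warm-grown worms.
4. On first use, test the parent at both rearing temperatures, since independent confirmation of this effect is lacking.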